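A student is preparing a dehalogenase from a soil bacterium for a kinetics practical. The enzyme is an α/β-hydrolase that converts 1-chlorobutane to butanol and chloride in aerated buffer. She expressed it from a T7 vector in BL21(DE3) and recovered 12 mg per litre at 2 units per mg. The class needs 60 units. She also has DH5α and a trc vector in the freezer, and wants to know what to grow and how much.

Start from where the activity comes from. Total units U equal culture volume V, times protein yield Y, times the fraction f of molecules equipped to work, times their specific activity k:

U = V × Y × f × k.

For a reductive dehalogenase, f depends on inserting cobalamin and two [4Fe-4S] clusters. T7 expression in BL21(DE3) can then give protein with little activity, so maximizing Y is misleading. That is when to start with trc in DH5α and a high-copy B12 uptake plasmid.

This enzyme, however, is an α/β-hydrolase that replaces chlorine with a hydroxyl group from water. Its own amino acid side chains do the catalysis. With no cobalamin or clusters to insert, cofactor loading cannot lower f, and extra B12 transport would achieve nothing.

The ordinary scale-up therefore applies. The measured specific activity already equals f × k, giving

V = 60 units ÷ (12 mg per litre × 2 units per mg) = 2.5 litres.

She should keep the T7 vector and BL21(DE3), grow about 3 litres to allow for losses, and assay the pooled preparation before class.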